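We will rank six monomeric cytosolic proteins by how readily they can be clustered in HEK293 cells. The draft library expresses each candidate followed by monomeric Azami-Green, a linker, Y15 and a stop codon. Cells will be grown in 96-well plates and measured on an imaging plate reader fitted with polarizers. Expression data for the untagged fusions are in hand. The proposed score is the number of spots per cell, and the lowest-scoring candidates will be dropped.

Every draft construct ends on Y15, a position in which this tag can assemble poorly. A low score could therefore reflect the vector rather than the candidate. The cargoes are also monomeric, and because visible spots appear to require cargo oligomerization, even successful assembly could score zero.

**Constructs.** The primary layout will be start, full-length Y15, short glycine linker, cargo, stop. We will also build cargo, linker, Y15, HA, stop, and retain the draft layout for comparison. Evidence on placement is limited to superfolder GFP and the HA tail, so we will test all three layouts for each candidate.

**Controls.** Each plate will carry untransfected wells, untagged fusions, and fusions whose tag is disrupted by a central proline.

**Primary outcome.** Anisotropy will replace spot count. We will subtract the untransfected-well signal separately from the parallel and perpendicular channels and compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is the reader's correction for detector bias. Candidates will be ranked by the fall in r from their own controls, within one layout and at matched expression per cell.

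**Interpretation.** Low r with spots will count as granule formation. Low r without spots will count as probable clustering below optical resolution, and the candidate will be kept. Unchanged r without spots will prompt a review of tag position and expression before any candidate is dropped.

**Confirmation.** We will centrifuge lysates and compare the pelleted fraction of each fusion with that of its controls, which should remain largely soluble.

**Follow-up.** Where visible granules are needed, tagged candidates will be co-expressed with a tagged tetrameric scaffold. We will not use them for reversible assays, because the assemblies are solid-like.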